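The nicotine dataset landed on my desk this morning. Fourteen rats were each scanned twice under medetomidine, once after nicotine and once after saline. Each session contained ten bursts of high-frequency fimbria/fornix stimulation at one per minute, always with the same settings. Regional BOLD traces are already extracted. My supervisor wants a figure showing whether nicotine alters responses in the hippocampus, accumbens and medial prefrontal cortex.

A paired average is tempting, but identical settings do not guarantee identical states. I should expect about half the sessions to have a long-lasting first hippocampal response, probably from afterdischarges. Their late hippocampal responses will tend to be bigger too, so skipping burst one solves nothing. Pairing will not rescue me either, because a rat can switch between visits.

I will therefore hide the drug codes, normalize to the initial baseline without filtering away slow changes, and look for two clusters in first-response recovery time. If they appear, each session gets its own label, shared by all three regions.

Next I will calculate 100 × (signal / baseline − 1) from the 12 seconds before each burst and average bursts five to ten. I will compare amplitude and peak time between treatments within state, with rat as a random effect.

Nicotine could itself change the odds of afterdischarges, so the state counts and unsplit comparison belong in the figure. Support for this marker is modest, and I should ask whether anyone recorded field potentials.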